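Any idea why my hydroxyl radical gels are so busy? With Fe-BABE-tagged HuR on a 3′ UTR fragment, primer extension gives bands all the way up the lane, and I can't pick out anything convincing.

My first suspect is primer extension background from nicked RNA or reverse transcriptase stalling, both common with AU-rich UTRs. Beside your full reaction, run RNA alone, conjugate without ascorbate and peroxide, and mock-labelled cysteine-free HuR with both.

If RNA alone is busy, gel-purify it and extend at 50 to 55 °C with a thermostable enzyme, or switch to end-labelled RNA. Bands added by unactivated conjugate suggest nuclease, so repurify it. Bands added in the cysteine-free reaction suggest stray iron, so desalt again.

If only the full reaction is busy, HuR is probably coating the RNA or you're overcutting. Add about 0.1 mg/mL tRNA, titrate the protein down, and shorten the reaction until at least 70% stays full length. Also check that HuR's native cysteines aren't carrying extra labels. If coating persists, try roughly tenfold excess conjugate with and without 9% nuclear extract, whose proteins may mask weak sites, and compare each with its own cysteine-free control.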